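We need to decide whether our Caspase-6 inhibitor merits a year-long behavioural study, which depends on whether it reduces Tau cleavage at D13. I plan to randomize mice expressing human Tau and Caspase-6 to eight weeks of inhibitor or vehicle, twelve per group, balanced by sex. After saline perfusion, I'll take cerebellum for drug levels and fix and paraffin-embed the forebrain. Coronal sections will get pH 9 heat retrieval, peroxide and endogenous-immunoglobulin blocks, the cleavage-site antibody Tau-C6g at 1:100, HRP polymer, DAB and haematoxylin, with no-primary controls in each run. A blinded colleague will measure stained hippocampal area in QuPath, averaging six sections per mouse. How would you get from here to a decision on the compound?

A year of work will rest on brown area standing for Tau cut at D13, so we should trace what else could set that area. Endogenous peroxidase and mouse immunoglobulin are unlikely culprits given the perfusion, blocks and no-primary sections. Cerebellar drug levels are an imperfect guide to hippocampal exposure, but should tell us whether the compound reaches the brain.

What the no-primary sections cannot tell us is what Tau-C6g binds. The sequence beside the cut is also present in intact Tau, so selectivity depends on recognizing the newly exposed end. But need the stained material be Tau at all? That end is only a few residues long, and heat-retrieved brain exposes many other proteins that might resemble it. Binding to one could give convincing neurons and blank no-primary slides. An effective inhibitor would then look inactive, or a change in that protein could pass for reduced cleavage. Only brain lacking the epitope can test this.

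Before dosing, I'd run the exact protocol on wild-type or Tau-knockout brain, and drop the stain unless that tissue is blank. I'd also freeze one hemisphere per study mouse and base the decision on denaturing blots, where size helps separate Tau from other targets. Caspase-6-digested and undigested recombinant Tau will test selectivity for the cut, beside epitope-free brain. A clear fall in a specific band relative to total Tau, with adequate drug levels, would support the behavioural study. No band in vehicle mice would be inconclusive.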